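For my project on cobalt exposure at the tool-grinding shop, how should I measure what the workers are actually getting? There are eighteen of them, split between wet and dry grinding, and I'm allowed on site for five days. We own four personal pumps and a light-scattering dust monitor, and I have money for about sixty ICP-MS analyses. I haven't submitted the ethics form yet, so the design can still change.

I would combine personal inhalable air sampling with urinary cobalt. Air shows what needs controlling, while urine reflects uptake by all routes, including skin and hand-to-mouth contact. Spend the sixty analyses on twenty air samples, four blanks (three filters and one urine container) and two urine samples from each of the eighteen workers.

Run all four pumps daily, two on wet grinding and two on dry, so that everyone is sampled once and two people twice. Use IOM heads at 2 L/min with mixed cellulose ester filters for the full shift, checking flow before and after. Ask the lab to include cassette wall deposits and, if it costs little, tungsten. Log tasks, extraction and glove or mask use. Don't assume wet grinding is cleaner, since cobalt dissolves in recirculated coolant and reaches workers as mist and splashes.

Collect urine before Monday's shift and after Friday's to show the rise over the week. Use trace-metal containers away from the shop floor, after workers have washed and changed, and budget for creatinine. Ask about vitamin B12 supplements and metal joint implants, which can raise results. The usual ACGIH benchmarks are 0.02 mg/m³ for inhalable cobalt, 0.005 mg/m³ as thoracic cobalt for hard metal, and 15 µg/L in urine at the end of the working week, though that last value isn't intended for hard metal exposure.

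Use the dust monitor to find peaks and test extraction. It cannot identify cobalt and responds to coolant mist, so it won't compare wet and dry work fairly.

If your main question is how air predicts uptake, take the post-shift urine on each person's air sampling day instead. If urine isn't approved, put the savings into hand wipes and coolant samples. Include all these options in the ethics form now, along with confidential individual feedback and an occupational physician to review high results or chest symptoms. With only eighteen workers, give the employer group summaries only.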